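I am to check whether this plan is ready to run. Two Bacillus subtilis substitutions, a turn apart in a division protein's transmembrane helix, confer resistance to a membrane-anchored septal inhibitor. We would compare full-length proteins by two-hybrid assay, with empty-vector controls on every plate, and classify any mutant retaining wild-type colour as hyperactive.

Background colour is covered by the empty vectors. What bothers me is that a mechanism gets assigned because an indirect readout fails to change. Such a readout can hold steady while the proteins stop meeting at their normal site, for reasons that remain unknown. The evidence is just one inhibitor and its target, but our case closely resembles it. We could call a mutant hyperactive when it simply leaves the inhibitor scattered around the membrane.

So it isn't ready, because helix substitutions can abolish recruitment without visibly altering the full-length signal. I'll put both alleles at the native locus and count how many independently marked division rings contain fluorescent inhibitor, checking that the fusion is intact and equally abundant. Then I'll find a stable segment that localizes alone, if there is one, and test it beside the full-length protein in the two-hybrid assay. I'll pursue hyperactivity or tolerance only if recruitment persists or the cells are short without inhibitor.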